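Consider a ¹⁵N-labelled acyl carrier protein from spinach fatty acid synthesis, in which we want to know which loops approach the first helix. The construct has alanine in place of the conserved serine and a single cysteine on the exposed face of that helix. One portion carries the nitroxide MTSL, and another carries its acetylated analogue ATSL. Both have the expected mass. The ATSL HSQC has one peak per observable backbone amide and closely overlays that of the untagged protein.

Paramagnetic relaxation enhancement is a difference between two measurements, so the diamagnetic reference must sample the same conformations as the paramagnetic protein. ATSL can fail this requirement at the end of a flexible phosphopantetheine arm. There, its slightly different head group can restrict the arm and create two long-lived states, doubling nearby peaks despite a single mass. Such a protein is better referenced by reducing its MTSL with ascorbate.

This construct lacks the serine to which the arm attaches, so it has no arm. The label sits on an ordinary surface cysteine, and the single, well-matched peaks show that ATSL behaves properly there. Use the ATSL sample as the reference and proceed as usual.

1. Remove any free label by size exclusion, bringing both samples into the same buffer. Leave out DTT and TCEP, which detach either label.
2. Match the protein concentration, pH and temperature, and record both HSQC spectra with identical settings.
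3. Transfer the assignments from the untagged protein, reporting the shift differences as Δδ = √(0.5ΔδH² + 0.1ΔδN²).
4. Measure amide proton R₂ in each sample. Begin with delays near 0, 8, 16 and 24 ms, and adjust them to the observed decay.
5. Fit each peak to I(t) = I(0)exp(−R₂t).
6. Calculate Γ₂ = R₂(MTSL) − R₂(ATSL). Its uncertainty is the square root of the sum of the two squared fitting errors.
7. List separately the peaks that vanish with MTSL. They provide no rate and show only that the label comes within roughly 10 Å at least transiently.

Finally, map the enhancements onto the structure. Large values beside the labelled cysteine are expected. Enhanced loops that are distant in sequence answer the question, because they approach the label on the first helix for at least part of the time.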